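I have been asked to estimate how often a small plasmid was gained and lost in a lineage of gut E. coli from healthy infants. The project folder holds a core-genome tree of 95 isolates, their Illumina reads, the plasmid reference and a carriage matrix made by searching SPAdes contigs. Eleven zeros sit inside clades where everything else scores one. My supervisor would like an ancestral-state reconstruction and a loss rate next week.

Each of those zeros could become an evolutionary event in my model, yet all it records is a failed contig search. SPAdes sometimes erases a complete plasmid that the reads contain, so I could end up measuring the software's loss rate. The final graphs are products of the same simplification and cannot vouch for the matrix.

I will therefore test every zero, including those outside carrier clades, against the reads. I'll align trimmed reads to the isolate's assembly plus the plasmid, then compute the fraction of plasmid bases covered and the ratio of median plasmid depth to median chromosomal depth. These criteria are unvalidated, so known carriers and negative controls must set my thresholds.

Almost full coverage at carrier-like depth turns a zero into a one, whereas mobile-element matches do not. I'll also try plasmidSPAdes, remembering that it misses plasmids at chromosomal depth. Weak signals stay coded as unknown pending PCR on the sequenced DNA.

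Only then will I fit the model, noting that any remaining losses might have happened during culture or sample preparation.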